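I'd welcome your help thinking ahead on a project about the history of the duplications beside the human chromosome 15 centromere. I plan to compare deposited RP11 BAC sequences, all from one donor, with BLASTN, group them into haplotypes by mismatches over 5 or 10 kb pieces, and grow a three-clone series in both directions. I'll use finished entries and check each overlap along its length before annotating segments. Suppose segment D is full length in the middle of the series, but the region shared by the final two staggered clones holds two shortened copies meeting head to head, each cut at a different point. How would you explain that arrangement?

I'll follow this DNA from the donor's chromosome into the library. Long inverted repeats can lose their centres in E. coli, so two complete copies of D could become two unevenly shortened ones during cloning, and a finished sequence would faithfully record the damage. With one clone, I would take that seriously. Here, though, the junction lies in two staggered clones, whose different ends mark them as independently cloned molecules. Both would have to suffer the same deletion at the same bases, or be misassembled identically. Given agreement along the whole overlap, that is very unlikely.

Next, the sequences get sorted into a series. Near this centromere, a clone could belong to the other homologue or to a close paralogue. Mismatch grouping and full overlap checks should exclude most false joins, since even 0.5% divergence gives about 50 differences per 10 kb. A nearly identical paralogue could misplace the structure, but could not create a junction contained within each of two clones.

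Last comes annotation, where BLASTN can split a match at repeats or insertions and leave part of D unreported. Aligning the unmasked junction directly against full-length D will show whether the copies really stop there, and two oppositely oriented matches that abut leave no room for the missing sequence between them.

I would therefore read this as a real rearrangement in the donor's genome. My preferred history is an inverted duplication of D, followed by one off-centre deletion across the junction, removing a different amount from each copy. That would also help it persist, because the unmatched stretch becomes a spacer that stabilises the palindrome. A replication template switch or separate insertions of partial copies could leave a similar structure, so the order of events remains an inference. I would examine the junction for microhomology and compare both copies' divergence from each other and from intact D.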